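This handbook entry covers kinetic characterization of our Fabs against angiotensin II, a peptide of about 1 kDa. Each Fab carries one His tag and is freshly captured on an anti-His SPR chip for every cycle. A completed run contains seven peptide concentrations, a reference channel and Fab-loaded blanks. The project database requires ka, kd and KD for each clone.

1. Subtract the reference and blanks, then look for sagging association or negative tails that worsen with concentration. Antigen can apparently dislodge singly tagged Fab, which antigen-free blanks cannot correct. Tiny losses matter because Fab outweighs this peptide fiftyfold.
2. Exclude reference binding, which produces similar shapes. If the curves show neither symptom, fit globally to a 1:1 model. Otherwise continue, because that fit would distort both rates.
3. Cut association before the downturn, where loss overtakes binding, and fit R = Req × (1 − exp(−kobs × t)).
4. Plot kobs against molar concentration, because the slope gives ka.
5. Fit dissociation from the injection's end to R = A × exp(−kd × t) + offset. Allow negative offsets, since departed Fab lowers the baseline.
6. Record KD = kd/ka with the format, capture method and exclusions, so others can reproduce it.
7. Confirm that kobs is linear, its intercept approximates kd, and kd holds across concentrations and fitting windows. This workaround lacks independent validation, so switch to biotin capture if these checks fail.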